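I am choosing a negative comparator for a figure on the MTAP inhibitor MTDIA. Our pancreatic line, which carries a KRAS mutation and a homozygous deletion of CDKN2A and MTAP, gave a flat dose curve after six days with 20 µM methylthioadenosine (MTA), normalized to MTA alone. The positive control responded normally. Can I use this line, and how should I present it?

Yes, you can use it. A flat six-day curve is inconclusive in cells that express MTAP, because they may compensate early and become sensitive by day 12. Those cells need the longer course with added MTA. Your line has lost both copies of MTAP, so it has no target to inhibit or upregulate, and waiting would reveal no delayed on-target effect. Plot the existing curve beside the positive control, label the line as MTAP-deleted, and report its IC50 as above your highest dose at six days with 20 µM MTA.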